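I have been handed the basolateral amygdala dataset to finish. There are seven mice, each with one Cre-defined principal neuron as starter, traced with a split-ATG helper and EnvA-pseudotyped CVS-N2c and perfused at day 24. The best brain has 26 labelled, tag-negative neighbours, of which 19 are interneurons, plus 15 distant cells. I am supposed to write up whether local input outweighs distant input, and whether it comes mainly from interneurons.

First I need several no-Cre mice, also perfused at day 24, with our batches, doses, coordinates and sampling. An earlier endpoint would miss accumulating label. Our helper could leak enough TVA to admit tracer without visible tag, despite the split ATG and good pseudotyping. That could explain many of those 26 neighbours, so I cannot simply call them inputs.

I will count local control cells, B, compare their spread with ours, and check that distant regions are empty. Then I will calculate (mean local − mean B)/mean distant, bootstrapping mice in both groups.

Next, each claim must withstand the highest control count, Bmax. In the best brain, (26 − Bmax)/15 exceeds one only if Bmax is below 11. Charging all background to interneurons gives (19 − Bmax)/(26 − Bmax), a majority only if Bmax is below 12. Both limits are plausibly within reach, and a few controls give no strict ceiling.

Brains at or below Bmax stay in, marked as locally indistinguishable from background. I will show raw, control and corrected numbers. Until then, I am claiming neither majority.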